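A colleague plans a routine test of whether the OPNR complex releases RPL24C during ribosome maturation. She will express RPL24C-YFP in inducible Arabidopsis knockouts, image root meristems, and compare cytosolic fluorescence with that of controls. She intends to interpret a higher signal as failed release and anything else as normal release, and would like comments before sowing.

Disabling this complex decreases cytosolic RPL24C-YFP in root meristems, where the fusion is abundant outside the nucleus from the outset. Native RPL24C, by contrast, becomes enriched in cytosolic 60S fractions of knockout callus. Her interpretation would thus record normal release and overlook the retention.

The essential revision is to score YFP-NOG1-1 or BUD20-YFP, each of which shows a cytosolic gain after these knockouts. She should apply 5 µM β-estradiol to five-day-old plants and examine several roots three days afterwards, with the knockout confirmed. Age-matched mock roots, acquired under identical conditions, supply the variation against which to judge the background-corrected increase.

Her report should describe this as an indirect assay, since NOG1-1 has not been established as specific for this step in plants. It should also leave open why the original fusion fails. Concealment by the baseline and interference by the tag are both plausible.

I recommend going ahead once the reporter is replaced, with mass spectrometry of cytosolic 60S fractions added to address RPL24C itself.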